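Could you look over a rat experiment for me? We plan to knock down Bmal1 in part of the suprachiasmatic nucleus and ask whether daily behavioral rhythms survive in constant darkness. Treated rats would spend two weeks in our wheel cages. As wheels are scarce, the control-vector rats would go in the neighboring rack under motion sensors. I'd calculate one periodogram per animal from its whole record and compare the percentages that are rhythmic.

Put both groups on the same assay, record longer, and score the same late days.

In one mouse line lacking Bmal1 in vasopressin neurons, most animals lose a detectable wheel rhythm after about 10 to 20 days of darkness, although most appear weakly rhythmic under home-cage sensors. The assay might explain that gap, but so might different cohorts and scoring. Findings also vary between labs, so treat this as something to check in your rats. Your draft could miss a late loss or mistake an equipment difference for a treatment effect.

1. Randomize treated and control rats to cages with or without wheels, all with motion sensors. If wheels are short, run balanced batches.
2. Give every rat the same lighting beforehand.
3. Record five weeks in darkness. About four would serve a routine comparison, but this run also tests your setup. The timing is a starting point borrowed from mice.
4. Run periodograms on the first and last 7 and 14 days. A whole-record analysis lets early cycles conceal later fading, while seven days alone may miss a weak rhythm.
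5. Inspect each actogram to locate any loss.
6. Confirm that controls score as rhythmic and that treated rats run enough to score.
7. Report rhythmic animals divided by scorable animals for each group, assay and window.

If most treated rats lose their wheel rhythm while most wheel-free ones stay rhythmic over identical days, the assay matters, and you should report both. That wouldn't tell you whether the central clock had stopped. If both treated groups fade, or both fail only in short windows, keep timing and windows matched without blaming wheels. If rhythms persist throughout, use your more plentiful sensors for both groups from then on.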